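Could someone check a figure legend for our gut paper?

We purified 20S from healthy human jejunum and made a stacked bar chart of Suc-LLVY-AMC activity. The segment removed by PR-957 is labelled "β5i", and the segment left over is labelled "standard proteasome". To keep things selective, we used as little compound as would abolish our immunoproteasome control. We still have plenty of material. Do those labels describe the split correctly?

Best answer: Your "standard proteasome" segment may be hiding β5i. Small bowel contains β1–β2–β5i particles, the β5i subtype least sensitive to PR-957, and an immunoproteasome control cannot show that you blocked them. Get that subtype purified, titrate it alongside standard proteasome under identical conditions, and redo the chart at a dose that abolishes its activity while preserving standard activity. Evidence for this sensitivity gap is thin, so let those curves decide. Meanwhile, label the first segment "minimum β5i share" and the second "resistant activity, potentially from standard and incompletely inhibited intermediate proteasomes".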